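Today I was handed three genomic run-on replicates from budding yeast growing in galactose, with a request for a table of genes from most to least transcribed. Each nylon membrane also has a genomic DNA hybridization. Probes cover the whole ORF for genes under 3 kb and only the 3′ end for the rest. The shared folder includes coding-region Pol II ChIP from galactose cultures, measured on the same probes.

This table compares different genes, so any distortion tied to length will end up in the order. Genomic DNA handles probe differences, but normalized run-on still drops with ORF length faster than ChIP does. I could simply level the jump at 3 kb, yet a 500 bp gene would keep its unearned advantage over a 2.5 kb gene. The smooth decline needs attention too, and ChIP, which involves no run-on labeling, tells me how much of it to keep.

My plan is as follows.

1. I will divide each run-on signal by its own membrane's genomic DNA signal, then normalize and average the replicates. I won't also divide by length.
2. For genes present in both assays, I will take log2 and calculate z-scores, recording the run-on log2 mean and standard deviation (SD).
3. I will split the genes at 3 kb and fit lowess curves of z against length L, giving four curves in all. The span starts at 20% and widens if they look noisy.
4. On each side of the split, bias(L) = run-on curve(L) − ChIP curve(L). Subtracting individual ChIP values would remove the gene-specific information I want, and ChIP counts inactive polymerases too.
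5. I will inspect the fold error, 2^(bias × SD), and skip the correction if the curves coincide.
6. Otherwise, corrected log2 rate = (run-on z − bias(L)) × SD + mean. I will back-transform that and sort.

Before sending the table, I need to see a length trend that follows ChIP, with no extra jump at 3 kb. I will also compare Spearman correlations with independent Pol II occupancy and H3K36me3 before and after, since the evidence comes from one platform and the correction's own benefit has not been isolated. My cover note will say that I assume ChIP's trend is real and elongation speed is uniform, and that double-stranded probes include antisense transcription.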